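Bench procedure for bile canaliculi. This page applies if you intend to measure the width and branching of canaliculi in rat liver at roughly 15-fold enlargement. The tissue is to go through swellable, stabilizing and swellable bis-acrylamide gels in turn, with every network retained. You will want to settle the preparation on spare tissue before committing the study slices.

1. Consider quenching between castings, because rinsed gels retain reactive vinyl groups. It improves fidelity in mouse brain, according to unquantified bench experience. Liver is untested, so presume neither benefit nor safety.
2. Halve several first gels to obtain matched pieces.
3. Before each later casting, give one half 0.2% ammonium persulfate and 0.2% TEMED in water for 2.5 hours at 37 °C. Give its partner equally warm water to control for heat.
4. Wash both to limit initiator carry-over.
5. After final expansion, score distortion and continuity blind to avoid bias. Adopt quenching for liver if the treated halves win.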